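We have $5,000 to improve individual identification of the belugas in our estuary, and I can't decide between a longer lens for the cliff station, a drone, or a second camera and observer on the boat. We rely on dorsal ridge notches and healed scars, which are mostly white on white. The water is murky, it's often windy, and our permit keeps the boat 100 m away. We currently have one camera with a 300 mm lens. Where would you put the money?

I'd buy the longer lens, assuming whales regularly pass within a few hundred meters of the cliff. Small notches and faint scars need more pixels on the animal, and going from 300 to 600 mm gives you the same framing at twice the distance. It can also go on the boat, where 300 mm is short for 100 m.

I'd budget roughly:

- $2,000 for a stabilized zoom reaching 600 mm, since zooming out helps you find a surfacing whale.
- $600 for a sturdy tripod and gimbal head to cope with the wind.
- $1,200 for a used crop-sensor body with good autofocus, so both platforms have a camera.
- $1,200 for cards, batteries, rain covers, backup drives and extra field days.

Start with RAW bursts at 1/2000 s, f/8 and auto ISO. Dark water fools the meter into overexposing white backs, so set about minus one stop of compensation and check the highlight warning. Favor low, angled sunlight, which gives healed scars small shadows, and catalog left and right sides separately.

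The alternatives win in narrower circumstances:

- The second camera and observer are better if your pictures are already readable but you miss animals when groups surface together. The money won't cover wages for long, though.
- A drone is better if you also want body condition or calf counts. For your marks it comes last, because overhead views show ridge notches poorly, murky water hides submerged animals, and wind costs flying days. It would probably need a permit amendment too.

Before buying, rent the lens for a weekend and compare identifiable whales per hour from the cliff and the boat. If haze or shimmer spoils the cliff pictures, more magnification won't help, and I'd get a lighter 100 to 500 mm zoom for the boat.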